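Plaque assays are supposed to tell me whether a bacterial CRISPR system defends its cell. From my reading, they display an intact system beautifully, yet can score a weakened one as dead although it still rejects plasmids. Successive infection cycles probably swamp partial protection. So a splendid positive control says little about whether a modest positive would show.

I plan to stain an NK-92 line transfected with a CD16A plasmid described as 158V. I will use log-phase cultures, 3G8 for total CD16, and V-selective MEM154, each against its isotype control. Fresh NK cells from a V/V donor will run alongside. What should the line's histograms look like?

My control may be much stronger than my sample, and a readout can lose the weaker one while flattering the stronger. The donor is my intact defence and the transfectant my weakened one, though only the pattern carries over. If I demanded donor-like staining, I might discard a good V line as mislabelled F.

I expect a clear 3G8 peak, perhaps tens of times the isotype signal, with MEM154 at only a few times background or less. V-expressing NK-92 can look just like that, probably because they bear far fewer receptors than primary cells. A dim result won't establish F, however bright the donor is.

To settle identity, I'll sequence the line's amplified cDNA over residues 48 and 158, including parental cells and a tube without reverse transcriptase. If it reads V, weak MEM154 staining won't overrule it.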